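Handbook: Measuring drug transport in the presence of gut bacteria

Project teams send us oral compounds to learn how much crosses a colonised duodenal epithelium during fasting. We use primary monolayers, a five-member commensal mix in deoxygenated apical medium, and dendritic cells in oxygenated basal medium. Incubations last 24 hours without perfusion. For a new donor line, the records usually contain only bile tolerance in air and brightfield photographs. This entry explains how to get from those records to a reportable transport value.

Transport values require an intact barrier, so first choose the bile dose in the fully assembled culture. Approving ingredients separately misleads: bile tolerated in air can kill under hypoxia, and commensals alone can overgrow, yet the two together can preserve the monolayer.

1. Build the pilot with dendritic cells, the full inoculum and final oxygen conditions, because tolerance depends on this context.
2. Test 0, 2, 4 and 8 mM conjugated bile salts, at 4:1 with phosphatidylcholine, with and without bacteria. Include sterile 0 and 4 mM inserts in air to separate out the effect of oxygen.
3. Perform live/dead staining and a Lucifer Yellow assay, since photographs can make dead layers look sound. Permeability is basal volume × basal concentration / (area × time × apical concentration).
4. Measure basal cytokines and run viability qPCR for each strain to detect inflammation and overgrowth. Confirm that damaged inserts received live bacteria, since a missed inoculation leaves bile unopposed.
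5. Judge inserts containing both components against hypoxic inserts containing neither, with limits based on replicate spread. Never require the bile-only or bacteria-only inserts to pass. This matters most, because that requirement can eliminate the very condition that works.
6. Adopt the passing dose nearest 4 mM, the approximate fasting concentration. Do not halve it untested, as bacteria may then overgrow and create leaks that resemble absorption. Accept losses of bile-sensitive strains unless the project needs them.
7. Measure compound transport at that dose using the same formula. Report values only where the barrier holds with the compound present.

Expect protection to fail by about 12 mM. For higher bile doses, try thickening the mucus by air–liquid interface culture with vasoactive intestinal peptide, then titrate again because mucus alters bacterial growth.

Mutual protection rests on little evidence, and its mechanism is unknown. Repeat the pilot for every donor and consortium, particularly strong deconjugators, and after adding flow or extending exposure.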